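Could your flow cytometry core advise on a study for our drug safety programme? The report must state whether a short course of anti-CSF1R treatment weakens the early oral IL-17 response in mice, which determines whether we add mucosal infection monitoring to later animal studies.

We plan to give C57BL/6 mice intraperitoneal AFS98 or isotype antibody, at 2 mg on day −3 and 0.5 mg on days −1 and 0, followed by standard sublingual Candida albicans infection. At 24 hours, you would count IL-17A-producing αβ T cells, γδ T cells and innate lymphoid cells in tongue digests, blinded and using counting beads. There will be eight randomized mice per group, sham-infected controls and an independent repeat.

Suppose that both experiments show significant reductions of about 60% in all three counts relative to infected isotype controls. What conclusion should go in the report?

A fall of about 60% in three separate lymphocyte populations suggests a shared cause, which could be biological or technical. A technical cause is unlikely. The tongues are processed alike, beads give absolute counts, and the isotype group shares the injections and protein load. Randomization, blinding and an independent repeat leave little room for uneven inoculation, biased gating or chance.

Must we identify the biological cause before writing the report? That would be necessary if you wanted to attribute the effect to losing a particular phagocyte. We would then have to measure the tongue subsets, since blocking a receptor does not guarantee that the cells bearing it disappear within four days. But your safety decision concerns the effect of giving the antibody, and the comparison with infected isotype controls tests that directly, whichever cells are lost or altered.

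We would therefore keep the design and, with those results, write: "This short anti-CSF1R regimen weakened the early oral IL-17A response to Candida albicans in mice, reducing all three producing populations by about 60% at 24 hours. The cellular mechanism was not examined. Mucosal infection monitoring should be added to later animal studies."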